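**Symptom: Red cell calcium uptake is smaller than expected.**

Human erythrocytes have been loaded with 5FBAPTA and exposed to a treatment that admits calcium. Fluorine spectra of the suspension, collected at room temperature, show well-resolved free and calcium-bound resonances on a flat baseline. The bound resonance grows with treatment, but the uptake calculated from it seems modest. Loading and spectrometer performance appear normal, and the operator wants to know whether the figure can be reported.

**Likely cause.** Some calcium-loaded chelator appears to attach to protein, probably hemoglobin. Its resonance, at 7–7.5 ppm, is too wide to see at 20 °C. Integrating only the sharp lines can leave out around a third of the chelated calcium.

**Remedy.** Use cells treated with carbon monoxide. Wash them in calcium-free saline to clear leaked chelator and outside calcium, then freeze and thaw. Acquire a fully relaxed spectrum of the lysate at 37 °C. Fit the free (F), bound (B) and broad (P) signals, making sure that baseline correction spares P.

Count P as calcium-bound, so that f = (B + P)/(F + B + P). Multiply by total chelator per liter of cells, found by spiking with its potassium salt. The change in this product per unit time is net uptake.

**Confirmation.** Because the assignment is indirect and the share uncertain, measure P in each sample. It should grow with an ionophore and fade on cooling.

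**If no sample remains.** Label the existing bound fraction a probable lower bound.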